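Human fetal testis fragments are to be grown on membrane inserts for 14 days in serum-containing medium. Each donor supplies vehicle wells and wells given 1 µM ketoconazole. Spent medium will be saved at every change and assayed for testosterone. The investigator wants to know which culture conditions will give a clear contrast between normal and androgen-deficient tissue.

Pooled concentration equals total testosterone collected divided by total volume. Call the vehicle concentration V. If ketoconazole leaves a fraction f of production, the treated concentration is fV, so suppression is 100 × (1 − f).

Now suppose hCG multiplies vehicle output by a and treated output by b. Suppression becomes 100 × (1 − fb/a). Supplementing every well therefore cancels out only when a equals b. If stimulation offsets the partial block, b exceeds a and the contrast shrinks. Treated output, bfV, may even reach V.

Stimulation would be necessary if V were too low to measure, but even second-trimester tissue ordinarily makes enough to reveal a fall of a third or so.

It follows that the base medium should omit hCG and LH, with 1 IU/mL hCG reserved for a separate responsiveness arm. Match DMSO at 0.1%, pool each fragment's 48-hour collections, and estimate f against the same donor's vehicle mean.

This mechanism is unproven, and findings differ between laboratories. Check by running both treatments with and without hCG, and confirm that the larger insert volume leaves testosterone quantifiable.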